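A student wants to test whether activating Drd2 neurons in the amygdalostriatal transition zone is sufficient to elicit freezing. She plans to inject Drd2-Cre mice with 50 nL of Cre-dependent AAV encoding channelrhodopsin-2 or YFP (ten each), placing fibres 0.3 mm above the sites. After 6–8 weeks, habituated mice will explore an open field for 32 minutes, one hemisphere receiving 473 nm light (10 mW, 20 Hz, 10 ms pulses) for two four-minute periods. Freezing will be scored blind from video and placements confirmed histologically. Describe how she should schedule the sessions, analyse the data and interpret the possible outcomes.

The transition zone is narrow, and its neighbours, the tail of the striatum and the central amygdala, also contain Drd2 neurons. Cre therefore selects the cell type, while anatomical specificity depends on the injection and the light. To mislead her, substantial numbers of neighbouring cells would have to be both transduced and illuminated. A 50 nL injection spreads roughly a few hundred micrometres, and blue light fades steeply below the fibre, so well-placed implants should mainly drive the target. Her histology covers this, provided she sets inclusion criteria beforehand and applies them blind to behaviour.

She should handle and tether the mice on several preceding days, then test both groups in interleaved order at the same time of day, balancing the stimulated side. A suitable session is eight minutes off, four on, eight off, four on and eight off. This gives a baseline, a repeat and two recovery periods.

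Freezing should be defined in advance, for example as no movement except breathing for at least one second, and scored with the light masked. She should calculate each mouse's percentage of time freezing in each period and use a mixed model or repeated-measures ANOVA, with the mouse as the unit. The key test is the group-by-light interaction, reported with its effect size and confidence interval. Speed and turning are useful secondary measures.

If freezing rises during both light periods only in channelrhodopsin mice, unilateral activation of these neurons is sufficient to elicit it, although this does not establish fear or a requirement for them in natural freezing. A similar rise in both groups points to the light itself, while a steady rise across the session suggests habituation. Slowing without complete immobility indicates reduced locomotion. No change, despite good expression and placement, means that this unilateral stimulation was insufficient under these conditions.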